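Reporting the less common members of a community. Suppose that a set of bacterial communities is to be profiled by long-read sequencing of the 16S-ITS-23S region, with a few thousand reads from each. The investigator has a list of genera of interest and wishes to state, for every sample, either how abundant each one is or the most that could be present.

A quick report would label every zero as "below 3/N", where N is the read count, and could thereby call a major genus rare. These profiles can wholly miss a genus that they detect in other samples. Because the evidence is slight and laboratories obtain different results, test locally. Run a mock community containing the targets through the complete workflow in duplicate. If all members appear near expected levels twice, apply 3/N to those strains. If not, or if the target was omitted, state "not detected by this workflow" pending an independent assay.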